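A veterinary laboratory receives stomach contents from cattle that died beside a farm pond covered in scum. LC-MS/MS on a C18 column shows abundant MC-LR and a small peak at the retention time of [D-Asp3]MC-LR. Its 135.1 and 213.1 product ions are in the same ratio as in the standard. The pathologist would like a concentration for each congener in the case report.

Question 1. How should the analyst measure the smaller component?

Quantify it on 981.5 → 539.3 and qualify it on 375.2, since this combination places the missing methyl at residue 3. Set quantitation limits on these weaker ions. Also establish separation from [Dha7]MC-LR, which produces 539.3 and runs close to MC-LR.

Question 2. Why are matching retention and ion ratio insufficient?

MC-LR may come with dmAdda variants, in which the absent methyl belongs to the Adda backbone. They have the analyte's mass, can overlap it on C18, and still form 135.1 and 213.1. They are therefore counted as analyte. With similar responses, one part variant to four parts analyte raises the result by a quarter.

Question 3. How can the analyst tell whether this specimen is affected?

The usual abundance of these variants is unknown, so the extract itself must be examined. Look for simultaneous 553.3, 361.2 and 585.3 peaks beneath the analyte. Then calculate concentrations from each of 539.3, 375.2 and 135.1. If the selective pair agrees and 135.1 exceeds it, suspect isomers. A report of total microcystins alone would be little affected.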